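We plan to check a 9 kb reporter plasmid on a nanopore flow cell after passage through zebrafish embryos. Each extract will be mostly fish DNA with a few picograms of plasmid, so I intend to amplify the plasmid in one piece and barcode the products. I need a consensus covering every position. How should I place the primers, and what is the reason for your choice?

Try two primers facing each other, at non-overlapping unique sites with 5′ ends about 130 bp apart. The customary outward pair overwrites its sites and skips any gap between them, whichever sequencer follows.

With PrimeSTAR GXL on 8–11 kb circles, the inward pair gives both the short fragment and the whole circle plus that overlap. The coverage follows from geometry: the long product passes the reverse site, travels around the plasmid and passes the forward site before ending. Why the short fragment doesn't take over is unknown. High enzyme processivity might explain the long product, and multimeric templates could contribute.

Run both designs on a dilution series, using 30 cycles with 2 minutes of extension at 68°C. Each inward primer site also appears internally, but whether mismatching variants survive there isn't established, so confirm important calls at those sites independently.

If only the outward pair gives a long band, use it with a separate short PCR across its sites and gap. If the inward pair gives one, gel-purify it, barcode it and assemble the reads de novo into one circle.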